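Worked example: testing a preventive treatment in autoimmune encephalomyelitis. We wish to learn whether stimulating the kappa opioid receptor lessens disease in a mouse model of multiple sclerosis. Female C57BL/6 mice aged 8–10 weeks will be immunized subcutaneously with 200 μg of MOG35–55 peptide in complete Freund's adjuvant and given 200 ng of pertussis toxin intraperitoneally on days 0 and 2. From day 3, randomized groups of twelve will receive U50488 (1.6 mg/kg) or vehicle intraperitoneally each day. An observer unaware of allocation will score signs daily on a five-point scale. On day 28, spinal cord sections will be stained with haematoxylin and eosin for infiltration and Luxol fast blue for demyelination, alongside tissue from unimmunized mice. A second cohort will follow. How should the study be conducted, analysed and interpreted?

Let's ask what else could separate the two score curves. Could U50488 act through another target? It can block sodium and calcium channels, but generally at micromolar concentrations, whereas it engages kappa receptors at nanomolar ones. At 1.6 mg/kg once daily, sustained off-target action is unlikely, so kappa activation is the reasonable reading.

Kappa agonists also cause sedation and diuresis, which might distort a motor score. These effects should be modest and last only hours, so we score and weigh before each injection. Histology gives us a readout that doesn't depend on alertness.

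We can therefore run the study as designed, with accessible food and water and preset humane endpoints. We compare cumulative score per mouse as the primary outcome, retaining animals that never sicken and fixing beforehand how euthanized animals count. Onset, incidence and peak score are secondary, and we average infiltration and demyelination over matched cord levels within each mouse. Lower scores with less tissue damage, repeated in the second cohort, would support preventive protection by kappa stimulation. Loss of protection with an antagonist or in receptor knockouts would confirm that attribution. Because dosing starts before signs appear, we wouldn't claim remyelination or treatment of established disease.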